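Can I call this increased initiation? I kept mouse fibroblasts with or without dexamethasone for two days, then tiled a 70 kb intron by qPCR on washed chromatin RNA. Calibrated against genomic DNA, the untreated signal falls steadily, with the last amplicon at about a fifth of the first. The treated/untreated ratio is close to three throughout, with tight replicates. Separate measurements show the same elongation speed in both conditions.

Yes, you can. A flat ratio misleads when slowly degraded excised introns stay on chromatin and cancel the nascent 5'-to-3' gradient, leaving a splicing change nothing to tilt. Your calibrated chromatin signal falls about fivefold, so that cancellation is absent, as expected for a long mammalian intron. With your gradient, substantially faster splicing would pull the ratio down at the 3' end, and slower splicing would push it up. Since elongation is unchanged too, average the amplicon ratios within each biological replicate and report roughly threefold higher productive initiation, with its replicate error.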